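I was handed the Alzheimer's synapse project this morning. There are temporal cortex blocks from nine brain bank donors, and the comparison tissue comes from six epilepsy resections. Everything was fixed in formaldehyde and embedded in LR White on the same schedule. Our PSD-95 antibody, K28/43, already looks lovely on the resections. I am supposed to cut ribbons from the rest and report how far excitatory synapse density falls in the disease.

What else separates my groups? Every disease block came from an autopsy, and matching the embedding does not erase that history. K28/43 can give almost no synaptic signal in such material even when PSD-95 is present. I could end up reporting one antibody's failure as devastating disease.

So my first job is to audition its siblings on the bank tissue. I'll titrate K28/77, then K28/74 and K28/37, on 70 nm ribbons from several donors, alongside synapsin and an independent PSD-95 antibody. After masking lipofuscin, I want spots that continue through two or more sections, sit against terminals and stay out of nuclei. The winner should find many reference-defined synapses per volume with few stray spots.

That clone goes on both cohorts, which means restaining the resections. Any deficit has to reappear with another clone.

Even then, I can't assume autopsy counts reach surgical levels, because support for these siblings is slim and qualitative. I'll ask the bank for unaffected donors to help separate disease from tissue history.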